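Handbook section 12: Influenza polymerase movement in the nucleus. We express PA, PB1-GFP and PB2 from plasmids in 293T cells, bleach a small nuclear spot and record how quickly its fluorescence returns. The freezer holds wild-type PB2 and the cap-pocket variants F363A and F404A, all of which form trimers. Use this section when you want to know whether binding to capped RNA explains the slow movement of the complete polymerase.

1. Purify each complex through tagged PB1, blot for the subunits and endogenous serine-5-phosphorylated RNA polymerase II (Pol II), and compare Pol II per complex across replicates. Assembly alone is insufficient because slow host partners largely set mobility. F363A loses most Pol II association and moves roughly fourfold faster, so its speed cannot be assigned to cap binding.
2. Measure cap binding directly and assay cap-dependent transcription against wild type. F404A keeps Pol II and normal mobility, but labs disagree on whether it is defective.
3. Image wild type, a mutant passing both checks, and PB1-GFP with PA alone, which supplies a fast reference. Bleach about 1.4 µm² and record every 0.4 seconds for 30 seconds. Sample about 30 cells over three transfections to capture variation.
4. Divide (spot − background)/(reference − background) by its prebleach mean to correct for fading and brightness. Estimate apparent diffusion as 0.22w²/t½, using spot radius w and half-recovery time t½. Inspect fast cells, which may lack a subunit.
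5. Read normal mobility as evidence against a major role for cap binding only if step 2 confirmed the defect.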